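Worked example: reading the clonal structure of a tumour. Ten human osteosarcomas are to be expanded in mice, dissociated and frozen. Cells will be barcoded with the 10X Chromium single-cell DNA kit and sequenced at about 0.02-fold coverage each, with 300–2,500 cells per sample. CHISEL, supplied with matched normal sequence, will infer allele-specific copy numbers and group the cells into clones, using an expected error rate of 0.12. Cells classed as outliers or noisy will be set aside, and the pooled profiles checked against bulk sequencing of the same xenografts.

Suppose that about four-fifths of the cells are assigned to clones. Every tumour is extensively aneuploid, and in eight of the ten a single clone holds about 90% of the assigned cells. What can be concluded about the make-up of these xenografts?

At 0.02-fold coverage, a single cell yields too few reads to genotype individual sites. CHISEL therefore pools read depth and allele balance across megabase-scale regions, then groups cells whose copy-number profiles agree within the allowed error. A clone here means cells sharing large gains and losses.

Cells from a rare clone could fail to form a group and be discarded with damaged or replicating cells. Could that create the apparent dominance? Only a fifth of the cells were set aside. Even if every one belonged to a different clone, the main clone would still account for 0.9 × 0.8, or about 72%, of the sequenced cells. The filter can hide minor populations, but it cannot have manufactured this majority.

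Eight of the ten xenografts are therefore dominated by one highly aneuploid clone at this resolution, with other clones in the minority. The remaining two are less dominated by a single clone. A heavily rearranged genome can thus be shared, with little large-scale variation, by most cells in a tumour.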